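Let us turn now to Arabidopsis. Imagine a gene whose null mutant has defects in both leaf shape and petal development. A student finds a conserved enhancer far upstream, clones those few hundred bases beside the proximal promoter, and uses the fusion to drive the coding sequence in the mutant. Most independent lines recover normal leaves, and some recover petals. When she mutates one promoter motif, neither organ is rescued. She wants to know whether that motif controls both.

How necessary a motif appears depends on how much support the rest of the construct provides. An enhancer stripped of its flanks may supply just enough activity to rescue, and then even a modest loss at the promoter causes failure. Her patchy petal rescue hints at this, however good the leaves look.

She should therefore clone the enhancer again with several kilobases of its native surroundings. For each length, she calculates the fraction of independent lines with normal leaves and, separately, the fraction with normal petals. She picks the fragment closest to wild type on both counts and tests her mutation there. If petals now develop despite the mutation, their apparent dependence on the motif came from trimming. If both organs still fail, her interpretation is stronger, though she must edit the endogenous site before claiming absolute necessity.

This advice comes from Lotus NIN, where about 5 kb of enhancer sustains nodule formation without the Cyclops-binding element and 1 kb does not. That is a single locus, and why the flanks help is unresolved, so she has to find her own working length.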